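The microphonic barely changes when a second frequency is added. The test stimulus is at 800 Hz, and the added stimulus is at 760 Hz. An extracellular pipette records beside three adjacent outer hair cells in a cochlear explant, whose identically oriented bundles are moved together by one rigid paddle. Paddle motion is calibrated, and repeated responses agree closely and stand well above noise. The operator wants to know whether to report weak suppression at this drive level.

Report weak suppression. A small change can mislead in round-window recordings from intact ears, because closely spaced tones isolate the traveling-wave peak, where currents of differing phase largely cancel. Here, one paddle moves all the stimulated bundles in phase, so their currents add and the ordinary reading holds.

Keep both frequencies. Subtract the complex 800-Hz amplitude with the added stimulus from the amplitude without it, and report the difference alongside the displacement. To find where saturation begins, raise the 760-Hz displacement gradually, checking that the original response recovers between steps.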